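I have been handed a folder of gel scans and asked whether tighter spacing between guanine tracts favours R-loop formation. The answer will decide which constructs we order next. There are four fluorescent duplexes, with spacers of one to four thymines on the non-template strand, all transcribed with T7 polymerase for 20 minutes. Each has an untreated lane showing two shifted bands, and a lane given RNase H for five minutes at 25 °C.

Ordinarily I would score whatever RNase H removes, but that could flatten or even reverse my trend. These spacers become G-quadruplex loops, and the faster R-loop tends to resist digestion more as they shorten. I would probably undercount the one-thymine construct most.

So I will plot spacer length against 100 × (faster + slower band) / total lane DNA, using untreated lanes. I will also list each species at 20 minutes. Resistance gets its own column: the faster band's lane fraction after digestion over its fraction before.

Can I trust both bands? I need another gel before we order anything. Replacing GTP with ITP plus GMP should abolish both, while 7-deaza-GTP plus GMP should abolish just the slower one. Untranscribed DNA, slowly cooled in KCl and PEG-200, will show where a quadruplex alone runs. Anything matching that marker or persisting with inosine stays uncounted for now.

Not every lab sees this protection, so I will also run digestion time courses with our enzyme at 25 °C and 37 °C.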